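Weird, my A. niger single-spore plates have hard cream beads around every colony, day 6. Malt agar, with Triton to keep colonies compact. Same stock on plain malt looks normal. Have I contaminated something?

Probably not. Hard cream beads are most likely sclerotia, the compact resting bodies that some A. niger strains make, and Triton X-100 in malt agar can induce them. Their appearing around every colony, while the same stock looks normal on plain malt, fits that well. A stray contaminant would usually be scattered without regard to your colonies.

To check, I'd do the following:

1. Look under the stereomicroscope. Sclerotia are rounded, often around a millimetre across, and sit in the colony's own mycelium, sometimes with droplets on them.
2. Cut or crush one in a drop of water and examine it at 400x. A sclerotium resists the needle and consists of tightly packed, thick-walled fungal cells. Yeast or bacterial colonies smear into loose cells, while precipitate has no cells at all.
3. If you're still unsure, rinse a few beads, treat them for a minute or two in a tenfold dilution of household bleach, rinse in sterile water and plate the halves on plain malt. Ordinary black A. niger should grow from the cut faces. Incubate an uninoculated Triton plate from the same batch alongside to check the medium.

If they are sclerotia, your single-spore isolates are fine to use. Pick conidia from the black heads of a well-separated colony onto plain malt, where it should look normal again. If you do find yeast or bacteria, pour fresh plates with fresh Triton stock and restreak from a clean head.

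To avoid the beads next time, pick colonies at two to three days, or leave out the Triton and plate more thinly, at about 10 to 20 spores per plate.

Do photograph these plates and note the strain, Triton concentration, temperature and lighting. Many A. niger strains are reluctant to form sclerotia, so a recipe that gives them in six days is worth keeping.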